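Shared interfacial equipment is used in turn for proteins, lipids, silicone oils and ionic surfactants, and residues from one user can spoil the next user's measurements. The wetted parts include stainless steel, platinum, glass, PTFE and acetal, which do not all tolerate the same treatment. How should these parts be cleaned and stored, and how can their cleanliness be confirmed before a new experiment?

Clean immediately after use, choosing the first wash by residue and any harsher treatment by material. Remove proteins with lukewarm enzymatic detergent before solvents or heat can fix them. Use isopropanol for lipids, heptane followed by isopropanol for silicone oils, and warm water followed by ethanol for ionic surfactants. Finish with plenty of ultrapure water.

Platinum can then be flamed briefly to dull red, provided all silicone is gone, since it burns to silica. Glass and PTFE tolerate alkaline laboratory detergent, but avoid scratching PTFE. Use mild detergent on stainless steel, avoiding bleach and hydrochloric acid. Limit acetal to mild detergent and brief alcohol or heptane rinses, as acids and oxidisers attack it. Dedicated parts for silicone work are well worth the cost.

Store parts dry in covered glass containers, and handle them with clean tweezers or rinsed gloves.

Before each experiment, test ultrapure water in the assembled equipment. Surface tension should be within about 0.5 mN/m of 72.0 at 25 °C and stay steady for 15 to 30 minutes. Compressing the surface is more sensitive: trough pressure should rise by less than about 0.2 mN/m. For rheometers, also confirm a clean torque baseline. If a blank fails, test the water separately, then reclean and add parts back one at a time.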